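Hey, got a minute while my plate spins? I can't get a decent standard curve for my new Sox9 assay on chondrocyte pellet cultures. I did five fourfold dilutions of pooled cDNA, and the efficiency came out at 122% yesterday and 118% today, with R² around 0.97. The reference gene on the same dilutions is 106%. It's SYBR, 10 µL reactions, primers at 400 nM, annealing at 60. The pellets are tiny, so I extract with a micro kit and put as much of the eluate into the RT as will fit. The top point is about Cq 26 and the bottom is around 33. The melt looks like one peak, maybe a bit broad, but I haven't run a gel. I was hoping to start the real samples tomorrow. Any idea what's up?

My best bet is primer dimer or another side product adding signal at the dilute end, which flattens the slope. The broad melt fits, and Cq 33 is also where sampling noise starts to hurt R².

Refit today's data without the bottom point, then without the top. If losing the bottom helps, compare its melt with the top point and the water, and run all three on a 3% gel. For a small extra band, try 200 nM primers and annealing at 62 °C.

If losing the top helps, suspect inhibition from RT mix or matrix glycosaminoglycans, given how much eluate you load. The reference at 106% makes that less likely, though assays differ in sensitivity. Diluting the cDNA fivefold usually fixes it, and if not, use less eluate in the RT.

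If the gel is clean and the bottom replicates simply scatter, you're running out of template. Make a six-point tenfold curve from purified Sox9 product, starting about a millionfold diluted in 10 ng/µL tRNA, and handle the stock away from your setup bench.

I'd give tomorrow morning to this, since your samples are scarce. Go ahead once you have one product and 90 to 110% efficiency across their Cq range, and don't correct data using 120%. Ordering a second primer pair today gives you a cheap fallback.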